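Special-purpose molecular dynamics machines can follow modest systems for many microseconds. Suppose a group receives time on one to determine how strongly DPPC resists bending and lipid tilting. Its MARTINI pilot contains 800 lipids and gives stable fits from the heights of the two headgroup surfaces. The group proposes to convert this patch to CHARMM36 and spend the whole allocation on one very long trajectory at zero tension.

Opposing leaflets share their undulations only below a decoupling wavevector, qd, whose value depends on the model. It falls from roughly 1.1 nm⁻¹ in MARTINI DPPC to 0.82 nm⁻¹ in CHARMM36. Because the necessary lipid count varies as 1/qd², conversion nearly doubles it.

A square patch of N lipids, each of area a, has side L = √(Na/2) and supports q = (2π/L)√(i² + j²) for integers i and j. Count the distinct nonzero magnitudes below 0.9qd. At a = 0.63 nm², the proposed patch retains two, however long the machine runs. At least four are required.

The group should therefore build about 1,800 lipids, compute C(q) = Re⟨h₊(q)h₋(q)*⟩ from the Fourier amplitudes of the two phosphorus surfaces, and fit

L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

The bending modulus κ, tilt modulus κθ and qd all remain free. Long sampling is still needed to approach 5% precision. This size recommendation has a narrow evidence base, so recount the magnitudes using the fitted qd.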